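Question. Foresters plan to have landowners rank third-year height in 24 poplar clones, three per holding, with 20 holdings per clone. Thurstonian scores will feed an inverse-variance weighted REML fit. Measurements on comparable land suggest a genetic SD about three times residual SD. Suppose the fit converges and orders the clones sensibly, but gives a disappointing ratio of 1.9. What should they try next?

Model answer. The procedure weights scores by a certainty that depends on mixed results. Consistent winners and losers have the least certain scores, so the evidence for a wide spread is largely discarded. The tallest and shortest poplars may have been discounted like this, making a varied population look less promising.

In variety trials, such underestimation appears from a ratio of around two. Thirty replicates generally cover smaller ratios, while larger ones may demand over 100. For poplars this remains a suspicion to test. The foresters should plot quasi-variances against scores, looking for steeply rising tails, then simulate their design through both stages at true ratios from two to four. If these checks reveal the bias, they should add holdings or report order alone. They should keep the extreme clones, since removing them also cuts the spread.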